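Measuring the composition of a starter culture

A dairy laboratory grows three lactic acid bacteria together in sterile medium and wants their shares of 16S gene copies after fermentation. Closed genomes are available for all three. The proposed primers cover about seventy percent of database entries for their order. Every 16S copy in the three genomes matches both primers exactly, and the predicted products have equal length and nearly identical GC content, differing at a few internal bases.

Assign the reads to the three known reference sequences, and divide each organism's count by the total assigned. These fractions are reasonable estimates of gene copy share, and the proposed primers can be used as they stand.

More validation is needed when community members differ in primer matching or in how readily their products amplify. Each taxon then gains or loses according to its amplification relative to the mixture's average. Database coverage cannot reliably predict even the sign of that change, so reads must be compared with taxon-specific qPCR.

Here, every template matches both primers, and the products are almost identical. The database entries that the primers miss belong to organisms absent from the vessel. A comparison of several primer pairs against qPCR is therefore unnecessary.

Follow ordinary amplicon practice. Extract replicate cultures with a method suited to Gram-positive cells, include a blank, keep the cycle number modest, and resolve exact sequence variants so that the three organisms remain distinct. Report mean shares with their variation. If genome proportions are wanted, divide each count by that organism's 16S copy number and renormalize.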